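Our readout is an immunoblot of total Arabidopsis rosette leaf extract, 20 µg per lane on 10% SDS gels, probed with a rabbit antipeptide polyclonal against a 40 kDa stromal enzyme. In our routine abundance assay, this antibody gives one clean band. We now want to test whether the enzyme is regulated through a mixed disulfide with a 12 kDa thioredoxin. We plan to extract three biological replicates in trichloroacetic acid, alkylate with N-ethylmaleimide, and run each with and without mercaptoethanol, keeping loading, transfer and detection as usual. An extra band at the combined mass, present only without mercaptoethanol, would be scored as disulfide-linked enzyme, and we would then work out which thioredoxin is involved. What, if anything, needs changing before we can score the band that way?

The trapping chemistry is appropriate. Acid quenches thiol exchange, N-ethylmaleimide blocks free cysteines, and the paired lanes test reducibility. An antipeptide antibody should also recognise the denatured adduct, unless the linked cysteine lies in or beside its epitope.

The expected product, however, runs at about 40 plus 12, or 52 kDa. In a leaf extract, that is essentially the position of the Rubisco large subunit, at roughly 53 kDa. Of 20 µg loaded, perhaps 5 to 7 µg will be that one polypeptide. If the enzyme makes up 0.1% of the protein and a few percent is trapped, the adduct amounts to about a nanogram, a several-thousandfold disadvantage.

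That much Rubisco can displace neighbouring bands and locally saturate the membrane, so a real adduct could be distorted or lost. The clean routine blot offers no reassurance here, because the free enzyme runs well clear of this zone. A branched adduct might migrate anomalously and escape, but the plan cannot rely on that.

Could a visible band still be trusted? The routine blot argues against cross-reaction with reduced Rubisco, but it does not test unreduced, acid-precipitated, alkylated material. Even slight antibody binding to so much protein could rival the true signal, and Rubisco's own migration can change with reduction. Disappearance with mercaptoethanol is therefore not decisive. Nor would the corresponding gain of a few percent at 40 kDa be measurable, and replicates would simply repeat the ambiguity.

Loading less would leave the ratio unchanged, so the two proteins need separating. Reduction offers a simple way, since it should move the enzyme to 40 kDa while leaving Rubisco behind.

I would keep the extraction but add a second electrophoresis step before scoring. Excise the roughly 48 to 60 kDa region from the unreduced lane, reduce it, rerun it and blot. Process the same region from the reduced lane as a control for trailing free enzyme. Score a disulfide-linked form only if 40 kDa signal is released above that control, and then pursue the partner, whose size alone does not establish that it is a thioredoxin.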